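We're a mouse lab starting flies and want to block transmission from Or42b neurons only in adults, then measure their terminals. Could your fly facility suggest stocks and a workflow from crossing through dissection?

Use Or42b-GAL4 to express tetanus toxin light chain (TNT), with temperature-sensitive GAL80 keeping it off until adulthood. From Bloomington, order Or42b-GAL4, tub-GAL80ts, UAS-mCD8::GFP, active UAS-TNT, inactive UAS-IMPTNT and a double balancer stock. Check insertion chromosomes first, and allow about two months for combining them.

1. Build a stock carrying the driver, GAL80ts and GFP. Cross about ten virgin females to five active or inactive TNT males.
2. Rear at 17°C, where development takes about three weeks.
3. Collect one sex, age them about eight days at 17°C, then shift both genotypes to 27.5°C for about four days. TNT can damage the axons you're measuring, especially in younger flies or with warmer induction, and the inactive control can't separate injury from silencing. Unshifted siblings should lack GFP, which checks for leak.
4. Dissect in cold PBS, fix in 4% paraformaldehyde for 20 minutes, wash in PBS with 0.3% Triton, and block in 5% goat serum.
5. Stain with anti-GFP (1:1000) and the neuropil marker nc82 (1:30) for two days at 4°C, then secondaries for one or two.
6. Mount with spacers to avoid flattening, image the DM1 glomerulus in 0.5 to 1 µm steps, and measure volumes blind in about 15 brains per group from three crosses.

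The schedule is a starting point, so pilot it, scoring axons blind for beading, fragmentation and loss, and choose the mildest induction that blocks output. Anti-TNT staining confirms expression, but proving the block takes recordings or imaging from downstream neurons. For a reversible block lasting minutes to hours, use shibire-ts instead. Practice dissections while the stock builds, since antennal lobes tear easily.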